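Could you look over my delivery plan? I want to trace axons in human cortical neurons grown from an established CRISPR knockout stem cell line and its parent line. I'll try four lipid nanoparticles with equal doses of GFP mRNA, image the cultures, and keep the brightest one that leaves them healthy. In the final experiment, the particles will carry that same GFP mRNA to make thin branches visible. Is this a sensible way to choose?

GFP brightness reports how strongly cells express the GFP mRNA they receive. It can misrank particles when it stands in for Cas9 editing in neurons like yours. Your knockout, however, is already in the cell line, and the particles only have to make axons glow. The screen therefore uses your real cargo and measures the outcome you want. Go ahead with matched doses and imaging settings, check that fine branches are visible and intact, and pick the brightest formulation that the neurons tolerate.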